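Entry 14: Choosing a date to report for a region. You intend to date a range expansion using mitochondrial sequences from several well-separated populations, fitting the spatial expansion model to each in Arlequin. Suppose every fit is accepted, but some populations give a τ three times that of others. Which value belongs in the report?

Check for an unfitted peak before choosing. In strongly structured grey mouse lemurs with two nonzero mismatch peaks, this model passes while fitting only one, and τ tracks the locally dominant peak. Whether other species behave alike needs checking. Plot fitted over observed distributions, per population and pooled. If the pooled fit misses a peak that also appears within populations, simulate successive expansions before interpreting τ, which checks plausibility only. Report both peaks and the one each τ follows, and leave the values unaveraged.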